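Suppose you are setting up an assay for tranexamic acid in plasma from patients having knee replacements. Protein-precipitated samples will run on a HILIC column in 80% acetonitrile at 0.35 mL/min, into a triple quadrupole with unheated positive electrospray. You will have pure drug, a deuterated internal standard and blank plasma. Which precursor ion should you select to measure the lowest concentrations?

Start with how a peak is produced. The source turns the eluting drug into ions, the first quadrupole passes one m/z, and the detector counts a fragment of that ion. Peak area is therefore proportional to total analyte ions × the share in the selected form × the fragment yield.

Selecting [M+H]⁺ at m/z 158 assumes that its share is large. Under these conditions, however, tranexamic acid appears mainly as the acetonitrile adduct [M+ACN+H]⁺ at m/z 199. At 80% acetonitrile, expect [M+H]⁺ to be about a tenth of the adduct at 0.1 mL/min and under a hundredth at 0.4 mL/min. The quadrupole would discard nearly all your signal.

It follows that you should measure the shares first. Run a standard through the column in full scan at your working settings, and look for a co-eluting ion 41 units above [M+H]⁺.

Fragment yield and background also matter, so if that ion is large, run low-level spiked plasma with both precursors in one batch. Your deuterated standard makes the adduct workable: calibrate on drug adduct area divided by standard adduct area. Select the precursor with the better signal-to-noise, accuracy and precision.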